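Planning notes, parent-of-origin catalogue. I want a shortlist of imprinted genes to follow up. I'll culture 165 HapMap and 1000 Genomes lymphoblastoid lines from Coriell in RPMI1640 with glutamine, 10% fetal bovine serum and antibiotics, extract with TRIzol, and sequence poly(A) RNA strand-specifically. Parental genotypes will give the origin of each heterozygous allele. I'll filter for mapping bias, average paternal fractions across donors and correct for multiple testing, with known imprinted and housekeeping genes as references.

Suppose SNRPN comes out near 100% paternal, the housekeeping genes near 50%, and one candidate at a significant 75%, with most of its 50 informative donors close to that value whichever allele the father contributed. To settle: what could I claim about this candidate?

Let's look at what is being compared. Within each donor, the two alleles share the same cells, extraction and library, so most technical errors cancel. Their sequences differ, though, and mapping bias or a cis-regulatory variant could favour one. Would that cancel across donors? It might not if fathers happened to contribute mostly one allele, but we see about 75% whichever allele is paternal. A sequence effect would flip towards 25% when the inheritance flipped, so we can dismiss it.

Our references also differ from the candidate in being different loci. Transformation and long culture can alter methylation, and a stable imprint at SNRPN doesn't guarantee stability elsewhere. So could culture have made our signal? It would have to push the paternal copy ahead by about threefold in dozens of independent lines. Random methylation drift or clonal outgrowth would favour either parent, scattering donors on both sides of 50%. To favour the father consistently, culture would need an existing mark that distinguishes the parental copies, which is itself an imprint.

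Culture could more plausibly have changed the size of the bias, for instance by relaxing a stricter imprint. Patchy loss would tend to give us some lines near 100% and others near 50%, whereas most sit near 75%. A uniform shift remains possible, but it would affect how we extrapolate to fresh tissue, and the gene would still deserve follow-up.

We can therefore claim a consistent parent-of-origin effect in lymphoblastoid lines, with roughly three paternal transcripts for each maternal one, consistent with partial imprinting. The candidate belongs on our shortlist. We shouldn't call it monoallelic or assume the same ratio in the body. Allele-specific expression and methylation in primary cells would be the natural follow-up, along with checking whether the 75% blends imprinted and biallelic isoforms.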